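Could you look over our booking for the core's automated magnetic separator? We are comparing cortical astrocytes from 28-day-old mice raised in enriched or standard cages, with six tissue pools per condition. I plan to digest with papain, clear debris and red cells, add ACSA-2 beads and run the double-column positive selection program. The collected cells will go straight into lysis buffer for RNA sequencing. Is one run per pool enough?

Book two runs per pool, and use the first to remove O4-positive oligodendroglia. At this age they can make up a third of an ACSA-2 selection, probably because some carry its antigen, ATP1B2. A cell with beads attached will stick to both columns, whether you or a machine loads them.

1. Block Fc receptors for 10 minutes, then incubate with the datasheet dose of anti-O4 beads for 15 minutes, all at 2–8°C.
2. Wash, run a depletion program and keep the **negative fraction**.
3. Only now add ACSA-2 beads, typically 10 µL in 100 µL total for up to ten million cells, for 15 minutes.
4. Wash, run your double-column program and save an aliquot before lysis.

Plan on purity rising from around 60% to around 85%. The evidence for those figures is thin, so first process half of a spare suspension each way on your instrument. Compare yield and staining for ACSA-2, O4 and viability. Check both housing groups later too, since uneven contamination could pass for an effect of enrichment.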